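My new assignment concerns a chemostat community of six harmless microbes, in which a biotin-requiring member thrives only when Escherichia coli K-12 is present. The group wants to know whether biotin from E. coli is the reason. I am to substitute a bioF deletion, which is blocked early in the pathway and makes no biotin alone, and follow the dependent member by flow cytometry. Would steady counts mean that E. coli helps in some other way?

Steady counts would not settle it. The bioF mutant still has the later enzymes, and it shares a vessel with five organisms that might release an intermediate such as dethiobiotin. A strain that makes nothing alone can still be capable of making the product.

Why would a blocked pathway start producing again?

A deletion removes one reaction, and working enzymes beyond it can act on substrate from elsewhere. That is established on agar for Pseudomonas protegens lacking GacA, which turns added phloroglucinol into DAPG without phlD, provided it has phlA. Whether outside supply explains why only the phlA deletion weakens its protection of peas is unknown. That pattern comes from one strain in pasteurized potting mix, so my chemostat needs its own test.

The essential addition is an in-frame deletion of bioB in the same parent. BioB converts dethiobiotin to biotin, so it acts last even though its gene precedes bioF. I will run the full community with the parent and with each deletion.

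Separately, I will give washed cells of all three a non-inhibitory dose of dethiobiotin, then measure biotin and whether their spent medium supports the partner. I need solvent controls and dethiobiotin without E. coli, especially as the partner might use it directly. Restored production would disqualify the bioF mutant as evidence against biotin. No rescue would make bypass less likely, though uptake and expression could differ in the vessel.

If counts fall only with the bioB deletion, and feeding rescues only the bioF deletion, I will suspect a shared precursor. I will then complement bioB, compare E. coli abundance, and measure both compounds in the outflow. If both deletions lower the counts, internal synthesis is likely. Only if neither does will I call biotin from E. coli probably dispensable and look elsewhere.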